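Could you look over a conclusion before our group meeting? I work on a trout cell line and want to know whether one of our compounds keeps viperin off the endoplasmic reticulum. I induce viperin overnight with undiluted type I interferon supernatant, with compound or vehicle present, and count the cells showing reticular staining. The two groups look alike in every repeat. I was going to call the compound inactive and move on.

Hold off, because abundant viperin could swamp a partial inhibitor, and a dim reticulum still counts as stained. Dilute the supernatant in threefold steps on control cells. Retest compound against vehicle where recruitment is still climbing, including the weakest dose giving dependable signal, and keep an undiluted pair. Outline the reticulum with a separate marker, measure background-subtracted viperin intensity at one unsaturated exposure, and confirm that total viperin is comparable. Masking is untested in your system, so look for a reduction that fades as interferon rises. Unchanged intensity throughout would justify moving on.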